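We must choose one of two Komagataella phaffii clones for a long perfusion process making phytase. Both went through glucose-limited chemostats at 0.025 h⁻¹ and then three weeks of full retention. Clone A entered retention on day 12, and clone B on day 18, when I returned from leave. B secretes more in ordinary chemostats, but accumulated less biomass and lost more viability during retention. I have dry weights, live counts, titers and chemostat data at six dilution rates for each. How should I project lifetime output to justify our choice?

Rerun clone B with a 12-day chemostat phase before you rank the clones. At present, clone identity is confounded with time spent at slow growth. In recombinant K. phaffii, about a week longer at this dilution rate can nearly double later maintenance and lower viability and biomass yield. Your projection could therefore reject the better producer. Passing five volume changes only establishes medium washout, and having few extra generations does not guarantee equal adaptation.

1. Set both an earliest and a latest switch time. Volume changes equal dilution rate times hours, so A had 7.2 and B had 10.8. Aim for about seven, with steady state confirmed.

2. Schedule inoculation backward from a date when you and the filter are available. Replicate both clones if possible, and absorb delays by starting later.

3. Keep the existing B run separate from the matched runs.

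4. Fit each biomass curve using qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Measure viability throughout and include death, because dead cells stay in the vessel.

5. Predict each clone's curve from its own chemostats. Regress qS − qP/YPS against μ in moving windows of three dilution rates, and take parameters from the slow range where they stabilize. With negligible production and death, viable biomass approaches perfusion rate times feed glucose concentration divided by mS. Doubled maintenance thus halves the plateau. Investigate any shortfall for chemostat duration, filter leakage and feed errors.

6. Integrate qP times total viable biomass over the intended campaign, and rank the clones using matched runs only.

Evidence for the duration effect is narrow, with no known mechanism or threshold. B may really be less robust, and replicated B runs at both durations would show how much the schedule contributed.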